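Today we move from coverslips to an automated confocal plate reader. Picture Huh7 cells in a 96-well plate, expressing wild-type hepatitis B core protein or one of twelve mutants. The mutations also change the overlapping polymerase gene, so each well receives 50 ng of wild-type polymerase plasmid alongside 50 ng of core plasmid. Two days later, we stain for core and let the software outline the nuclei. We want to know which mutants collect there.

Before you trust the software, look at what went into the wells. Added polymerase tends to hold core in the cytoplasm, so equal masses can hide a nuclear mutant. Imaging more cells will only measure that bias more precisely.

Keep polymerase below one-fifth of the core plasmid's mass. Here, use 12 ng with 88 ng of core plasmid throughout. That guide rests on experience with one construct, so test it. Give a nuclear mutant 0, 3, 6 and 12 ng, holding core constant and topping up with empty vector. If nuclear staining declines with dose, go lower.

What should wild type look like? You have to find out, because it can be nuclear early on or at low expression. Give it several doses and fixation times, then match dose, time and antibody to your mutants. Blot parallel cultures to check that expression is similar.

Classify about 500 positive cells per coded sample as nuclear, cytoplasmic or mixed, in three independent runs. Confirm shifts by fractionation, and call nothing cytoplasmic until you have seen it without added polymerase.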